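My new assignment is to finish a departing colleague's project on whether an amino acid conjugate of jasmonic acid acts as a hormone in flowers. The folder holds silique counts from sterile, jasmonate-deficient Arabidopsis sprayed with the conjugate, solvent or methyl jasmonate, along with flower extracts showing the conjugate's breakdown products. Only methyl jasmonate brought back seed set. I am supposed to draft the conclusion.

I can't conclude anything without a working JA-Ile control. Sprayed JA-Ile leaves such plants essentially sterile despite being the real hormone, so an active candidate could have produced these very counts. Methyl jasmonate's success doesn't show that conjugates reach young anthers, and neither do metabolites in whole flowers. Poor access is only the likely explanation, so I'll test JA-Ile myself and try other routes, perhaps inside buds, until it rescues reproducibly. Then I'll give the candidate the same way. Meanwhile, the draft will say that its activity is unresolved.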